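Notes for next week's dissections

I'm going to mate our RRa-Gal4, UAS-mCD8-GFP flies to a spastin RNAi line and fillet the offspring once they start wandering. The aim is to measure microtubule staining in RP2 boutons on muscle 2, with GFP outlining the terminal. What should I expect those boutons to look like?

Above all, I must verify knockdown in RP2 itself. My larvae will have one driver-GFP chromosome, which labels essentially only aCC in third instars, while two add RP2. So I expect dark boutons that may look normal through poor targeting, though weak or earlier RNAi expression remains possible.

Labs disagree here, so I'll compare our one-copy and two-copy larvae side by side. If knockdown fails in RP2, I'll try two driver copies first and retest, since brighter needn't mean better targeted. I'll interpret the microtubules once knockdown is confirmed.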